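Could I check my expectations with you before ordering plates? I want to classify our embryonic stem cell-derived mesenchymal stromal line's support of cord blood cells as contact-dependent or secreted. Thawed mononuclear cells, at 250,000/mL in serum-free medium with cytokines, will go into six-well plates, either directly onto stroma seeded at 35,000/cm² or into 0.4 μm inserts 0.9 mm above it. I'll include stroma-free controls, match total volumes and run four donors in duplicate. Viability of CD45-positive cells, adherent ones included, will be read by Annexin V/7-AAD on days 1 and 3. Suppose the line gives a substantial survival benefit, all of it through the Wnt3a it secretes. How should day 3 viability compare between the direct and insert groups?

Your comparison depends on active Wnt3a reaching the insert, so let's follow it there. Before it leaves the stromal cell, it acquires a palmitoleate chain that it needs to bind Frizzled. That lipid also makes it poorly soluble. Once exported, much of it stays on the producing cell's membrane or on nearby heparan sulfate and matrix, where cord blood cells resting on the stroma can readily encounter it.

The fraction that escapes needs a carrier to shield the lipid. In serum-containing cultures, afamin does much of that job, but your medium is serum-free, and ordinary albumin is a poor substitute. Unshielded Wnt3a tends to aggregate, lose activity within hours and stick to surfaces, including the plate and insert membrane. Some may travel on vesicles or stromal carrier proteins, but these would have to deliver a near-saturating dose to match the benefit at the cell surface, which is unlikely.

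Could the 0.9 mm gap simply dilute the signal? A stable, soluble protein diffuses that far in roughly an hour or a few hours, passes easily through 0.4 μm pores and accumulates over three days. With matched volumes, distance alone would matter little. It matters here because Wnt3a is retained or inactivated along the way. At harvest, including adherent CD45-positive cells properly keeps the best-supported cells in your count.

I would therefore expect clearly higher day 3 viability in direct coculture, with the inserts at or only modestly above the stroma-free controls. You would be led to call the support contact-dependent even though it comes entirely from a secreted protein. Inserts can show that proximity is needed, but cannot establish a need for contact. Add direct cocultures with Wnt3a neutralisation or stromal WNT3A knockdown, which should remove the benefit, and test whether carrier-stabilised Wnt3a rescues cells in the inserts. A Wnt reporter in each position would show whether activity actually crosses.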